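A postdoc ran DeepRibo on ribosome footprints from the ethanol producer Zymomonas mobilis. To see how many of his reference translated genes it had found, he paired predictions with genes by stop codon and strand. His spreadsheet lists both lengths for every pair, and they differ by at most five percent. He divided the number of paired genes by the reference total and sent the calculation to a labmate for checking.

This calculation can go ahead unchanged. Pairing by stop becomes misleading when a caller reports small fragments inside bacterial genes, since each fragment then earns credit for a whole gene. The remedy in those cases is to demand substantial overlap in both directions.

His spreadsheet already rules that out. ORFs that share a stop and differ in length by no more than five percent cover almost all of each other. The paired genes were recovered at essentially full length, and his fraction is a fair measure of sensitivity.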